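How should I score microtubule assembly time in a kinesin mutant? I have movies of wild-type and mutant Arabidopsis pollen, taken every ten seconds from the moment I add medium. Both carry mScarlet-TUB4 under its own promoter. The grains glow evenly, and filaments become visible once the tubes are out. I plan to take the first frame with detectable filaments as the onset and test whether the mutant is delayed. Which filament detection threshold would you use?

**Best answer:** Record new movies with LAT52::mCherry-MBD, the MAP4 microtubule-binding domain tagged at its N-terminus. Tagged tubulins remain largely diffuse in Arabidopsis grains, even when pollen isoforms are expressed from native promoters in their own mutants. Assembly normally starts a minute or two after wetting, so any threshold would only time when your reporter becomes useful. EB1 fusions fail too, whereas MBD labels both grain and tube.

Verify the domain's source before ordering, since the pollen version was described as Arabidopsis-derived but conventional MAP4 is mammalian. Transform wild type and make a moderately bright line homozygous. Match its grains and tubes against anti-β-tubulin staining of wild-type pollen, discarding lines with extra bundling. Germination, tube growth and fertility should be normal, and 1.5 μM oryzalin should erase the filaments in about 15 minutes.

Cross that insertion into your mutant, start filming dry grains, and score onset after wetting. The evidence is limited and labs report mixed results. MBD may also shift dynamics, so confirm any delay in a fixed, immunostained time course.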